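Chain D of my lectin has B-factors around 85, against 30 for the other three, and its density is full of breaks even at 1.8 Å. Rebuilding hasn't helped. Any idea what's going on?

Most likely chain D has few lattice contacts and sits slightly differently from one unit cell to the next. That smears its density even at 1.8 Å, and rebuilding can't cure it. Display the symmetry mates in Coot and colour by B-factor. If D faces a solvent channel and its B-factors climb away from the contacts, that's probably the explanation.

In that case, superpose your best chain onto D, fit it as a rigid body, reset its B-factors, and refine with one TLS group per chain and local NCS restraints. View the map at around 0.7 sigma or blur it by 20 to 50 Å², which often reconnects weak backbone.

The next possibility is that D is partly occupied or has two positions. Delete it and the nearby waters, refine for ten cycles, and inspect the difference map. Doubled strands suggest two placements, which you can model as alternates with grouped occupancies summing to one. A single faint copy, with negative difference density when you restore it, suggests partial occupancy, so refine one value for the chain starting near 0.7. If D overlaps its own mate across a twofold, it can be at most half occupied. The same omit map will show whether it was simply misplaced, in which case rerun Phaser with the other three fixed.

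Finally, the space group may be too high, averaging two different versions of D. Suspect this particularly if it clashes with symmetry mates or Rfree is stuck above about 0.27. Check for twinning and translational NCS in Xtriage, reprocess in lower symmetry, and run Zanuda. Keep the change only if D becomes clearly better.

If nothing helps and Rfree is in the low twenties, one poor chain is quite acceptable. Keep what the density supports, mention the disorder, and base your description of sugar binding on the other three.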